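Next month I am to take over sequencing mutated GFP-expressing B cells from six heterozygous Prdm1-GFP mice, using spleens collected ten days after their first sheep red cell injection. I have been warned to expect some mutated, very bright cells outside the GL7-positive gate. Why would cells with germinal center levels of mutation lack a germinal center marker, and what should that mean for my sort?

B cells accumulate mutations in germinal centers, and GFP reports the Blimp-1 expression that accompanies plasma cell differentiation. Mutations stay in the DNA even when surface markers change. The likely explanation, then, is that germinal center cells lose GL7 while becoming plasma cells, although that remains an inference.

What I can rely on is that the usual gate misses mutated bright cells. GL7-negative dim cells, by contrast, are mostly unmutated and probably extrafollicular. I cannot attribute that difference entirely to brightness, because the bright group includes GL7-low cells and GL7 level could explain some of it.

Using both signals is workable, without being a proven improvement in yield or purity, so these are my steps.

1. I will gate B220-positive, IgD-low, CD95-positive cells and leave GL7 open.

2. I will plot GL7 against GFP, set the positive threshold from wild-type germinal center cells, and separate dim from bright.

3. I will take GL7-positive dim, GL7-positive bright, and GL7-low or negative bright cells, counting each to learn how many the usual gate misses. I will avoid zone gates and a blanket CD138 exclusion, which both cost wanted cells.

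4. I will reject GL7-negative dim cells and conventional B220-intermediate, CD138-positive plasma cells, also mostly unmutated this early. The uncertain GL7-low dim cells get their own plate.

5. I will index-sort single cells into wells holding 10 μl of capture buffer for reverse transcription and PCR, because the GL7-positive reporter expressers clone poorly on feeders.

6. I will keep heavy-chain variable sequences that are in frame and free of premature stops, scoring only bases of quality 30 or higher. Mismatches to germline divided by bases assessed, times 100, gives percent mutation. Follicular cells will be my background and GFP-negative germinal center cells my mutated reference.

Their mutations justify collecting the bright cells whatever their history, so I will include them and describe their origin as probable.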